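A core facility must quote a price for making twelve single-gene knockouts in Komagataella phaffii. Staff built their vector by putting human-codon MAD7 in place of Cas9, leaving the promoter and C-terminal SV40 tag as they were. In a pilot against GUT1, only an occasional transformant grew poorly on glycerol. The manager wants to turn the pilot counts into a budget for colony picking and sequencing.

Rebuild the vector with one C-terminal nuclear localization signal from the yeast's Set7 protein, and measure disruption again before quoting.

**Question 1. Why is the pilot a poor basis for the price?**

It may mostly reflect an avoidable handicap. SV40 works for Cas9, but with MAD7 in this host it can lower editing more than tenfold. A 95% chance of one hit requires ln(0.05)/ln(1−p) colonies, rounded up, where p is the disruption frequency. A hypothetical 5% requires 59 colonies, whereas 50% requires five.

**Question 2. How should staff choose the replacement?**

They should pair both signals with several human-codon genes, hold the GUT1 guide constant, and score 40–70 random transformants per construct on glycerol. Signal and coding sequence interact. They should also count transformants, since host codon optimization can reduce both yield and editing.

**Question 3. Can the best GUT1 frequency price all twelve genes?**

It cannot, because the evidence favoring Set7 is narrow and other loci often edit much less well. Staff should measure p at real targets with at least two guides each, and allow extra sequencing because in-frame changes are common.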